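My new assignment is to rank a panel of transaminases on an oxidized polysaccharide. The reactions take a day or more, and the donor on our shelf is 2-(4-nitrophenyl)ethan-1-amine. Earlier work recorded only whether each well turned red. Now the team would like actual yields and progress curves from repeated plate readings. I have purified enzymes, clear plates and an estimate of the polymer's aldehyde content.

My first instinct is to unseal, resuspend, read and reseal, but an opaque suspension of red solid will not give dependable concentrations. What matters most is getting that solid onto clear adhesive film, where it forms a transparent coating.

That means sealing once, reading a baseline, and shaking the plate inverted with liquid on the adhesive. I turn it upright only to read at 440 nm through the original film. A replacement would make every later value too low.

For concentrations, I will take 0.1–1.0 mM pyruvate to completion the same way, fit a line, and use (blank-corrected absorbance − intercept) / slope. Above 1.0 mM product I need smaller volumes and fresh calibration. I will state that my conversions count only oxidized residues.

A gel could hold color back, so at the very end I will read the rinsed film on a clean plate and the leftover liquid separately. I will rank on complete curves. This tracks donor use, with thin independent support on polymers, so the best yields need direct product analysis.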